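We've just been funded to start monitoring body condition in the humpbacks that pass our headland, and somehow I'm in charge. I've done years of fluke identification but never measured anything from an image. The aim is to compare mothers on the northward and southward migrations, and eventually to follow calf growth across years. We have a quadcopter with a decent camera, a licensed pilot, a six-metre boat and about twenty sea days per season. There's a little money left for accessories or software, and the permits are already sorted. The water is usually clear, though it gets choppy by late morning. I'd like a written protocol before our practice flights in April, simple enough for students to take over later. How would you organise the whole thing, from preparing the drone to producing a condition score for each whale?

I would use overhead images to score body volume relative to length. Spend the spare money on a logging laser altimeter, because barometric height is too unreliable for calf growth.

1. In April, calibrate the lens, synchronise camera and altimeter clocks, and practise boat recoveries. Photograph a floating pole of known length, aiming for errors under 2%, and repeat every sea day.
2. Fly early, in Beaufort 3 or less, splitting days between migrations.
3. Hover at about 30 to 40 metres, as permitted, with the camera straight down, zoom fixed and shutter at 1/1,000 second. Land with 30% battery.
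4. Shoot bursts with the whale centred, straight and flat at the surface. Log identity, calf presence and migration direction.
5. Back up daily and keep the three flattest frames per whale, rejecting arched, rolled or obscured bodies. Compare the whole burst even if the first frame looks fine, since slight tilt is easy to miss and can make a whale look shorter and so fatter.
6. In the free MorphoMetriX, measure rostrum-to-notch length and widths at 5% intervals, then calculate volume in CollatriX.
7. Fit log volume against log length across both migrations, treating calves separately. Condition is observed minus predicted volume, divided by predicted.

Separate pregnant from nursing females, since pregnancy adds width. Individual growth requires resightings, so also compare calf cohorts, adjusting for date. If the altimeter fails, width-to-length ratios still indicate condition. Have every new student measure the same twenty reference images first.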